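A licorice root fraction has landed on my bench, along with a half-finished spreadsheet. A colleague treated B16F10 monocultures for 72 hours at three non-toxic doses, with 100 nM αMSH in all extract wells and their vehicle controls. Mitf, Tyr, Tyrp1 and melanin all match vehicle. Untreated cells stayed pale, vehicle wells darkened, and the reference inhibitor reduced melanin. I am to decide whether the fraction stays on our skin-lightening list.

Flat transcripts in a monoculture make me pause. Without keratinocyte signals, an extract that amplifies αMSH can look inactive and needs retesting with a trace of hormone. But these wells already contained 100 nM αMSH, and I am looking for inhibition. The pathway was running, so the fraction had something to suppress, and low-dose priming would add nothing. I will calculate 2^(−ΔΔCt) against the stimulated vehicle as usual, compare melanin per unit protein, and report no inhibition at the doses tested. The fraction comes off the list.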